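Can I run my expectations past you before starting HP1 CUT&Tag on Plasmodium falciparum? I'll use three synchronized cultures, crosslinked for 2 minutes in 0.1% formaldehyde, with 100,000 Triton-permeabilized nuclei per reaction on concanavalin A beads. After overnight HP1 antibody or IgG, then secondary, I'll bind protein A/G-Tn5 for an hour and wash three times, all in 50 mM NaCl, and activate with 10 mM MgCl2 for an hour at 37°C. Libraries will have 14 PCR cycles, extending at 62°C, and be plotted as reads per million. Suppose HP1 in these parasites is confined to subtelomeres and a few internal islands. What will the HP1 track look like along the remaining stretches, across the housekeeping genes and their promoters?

Let's start with what makes CUT&Tag specific. The antibody tethers Tn5 near the target, but Tn5 also binds exposed DNA on its own. The standard method suppresses this by using about 300 mM NaCl during transposase binding, washing and tagmentation. We have only 50 mM during binding and washing, so untethered enzyme can stay on accessible DNA through all three washes and cut there when we add magnesium. Two minutes of light fixation won't close those sites.

Does Plasmodium offer such sites? It does, since most of its genome is euchromatic, with nucleosome-depleted regions upstream of active genes. We would effectively be adding an ATAC-seq signal to our HP1 map. Because true background should be very low, even modest untethered cutting concentrated at promoters will make visible peaks.

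We should also consider base composition. The method was developed on mammalian DNA, whereas this genome is about 80% AT and its intergenic regions approach 90%. Transposition and PCR could favour the relatively GC-rich heterochromatin and coding sequence. That can alter peak heights, but is unlikely to manufacture the strong contrast of real HP1 domains. Our 62 °C extension also helps preserve AT-rich fragments, including the unwanted promoter ones, so we can't count on that bias to hide them.

We should therefore expect strong subtelomeric domains and internal islands, but the stretches between them will probably show false peaks at open promoters, including those of housekeeping genes, with lower signal over gene bodies. IgG should show similar peaks, although subtraction in reads per million won't be quantitative because true HP1 domains take up much of one library and little of the other. We should use 300 mM NaCl for protein A/G-Tn5 binding, the subsequent washes and tagmentation. The promoter peaks should then largely disappear, leaving the low, nearly flat track we want.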